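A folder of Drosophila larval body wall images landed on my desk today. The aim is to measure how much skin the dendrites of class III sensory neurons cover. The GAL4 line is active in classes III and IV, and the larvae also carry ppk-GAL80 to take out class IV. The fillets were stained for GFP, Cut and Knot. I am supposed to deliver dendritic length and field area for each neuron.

Before measuring, I need to know whose dendrites these are. Class IV neurons express ppk, but that does not establish that ppk-GAL80 represses this particular driver in them. An entire group can stay labeled, and class IV arbors are so extensive that thresholding all the GFP could badly inflate both measurements. I cannot predict whether that happened in this cross.

I will therefore list every neuron the driver labels without GAL80. In each segment I will identify the green somata by position and counterstain, using Knot for class IV and strong Cut for class III. A neuron type comes off the list only once I have found it and seen that it has no reporter.

If class IV cells remain, their familiar space-filling arbors get traced first. What is left is tentatively class III. Where branches run together and cannot be separated, I will record them as unassigned. Finally, I want an independent, narrower class III driver, itself checked for stray cells, to confirm the outer tips, because those determine field area. Fields containing only verified class III labeling need no exclusion step.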